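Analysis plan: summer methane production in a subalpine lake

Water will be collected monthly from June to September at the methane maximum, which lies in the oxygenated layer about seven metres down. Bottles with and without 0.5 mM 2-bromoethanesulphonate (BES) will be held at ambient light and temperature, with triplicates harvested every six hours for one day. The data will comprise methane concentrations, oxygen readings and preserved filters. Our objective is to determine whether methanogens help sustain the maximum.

Slopes will be compared by two-sided tests for each month, and differences reported as net BES effects. Because BES can multiply production even where methanogen activity is undetectable, stimulation could offset successful inhibition. Equal slopes will therefore not be taken to exclude or limit methanogenesis.

Attribution will depend on mcrA genes and transcripts in initial and final filters, chiefly from unamended bottles. Nondetection with adequate sensitivity will support a minor role. Expression accompanied by lower production under BES will support involvement of unspecified magnitude. Other outcomes will be recorded as unresolved.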